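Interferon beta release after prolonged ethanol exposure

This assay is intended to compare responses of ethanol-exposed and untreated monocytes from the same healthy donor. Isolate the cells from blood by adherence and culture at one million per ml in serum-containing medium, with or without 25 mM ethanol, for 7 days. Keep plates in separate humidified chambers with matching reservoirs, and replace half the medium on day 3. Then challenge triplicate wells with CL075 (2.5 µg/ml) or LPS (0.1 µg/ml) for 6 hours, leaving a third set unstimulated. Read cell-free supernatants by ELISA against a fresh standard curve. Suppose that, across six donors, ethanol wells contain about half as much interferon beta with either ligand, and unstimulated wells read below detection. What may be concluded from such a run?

Let's start with what we measure, which is interferon per well, so fewer cells could look like a weaker response. To explain this result, ethanol would have to leave about half as many responding cells as in the controls. But 25 mM is roughly 0.12 g per 100 ml, a concentration monocytes generally tolerate, and the ordinary losses of a week's culture affect both arms. We might get a modest difference in numbers, but a halving is unlikely. A viable count would refine the per-cell figure.

Could evaporation spoil the comparison? We have matching reservoirs to sustain the dose, a feed on day 3 and separate chambers to keep vapour from the controls. Any remaining loss would tend to shrink the effect.

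We can conclude that a week of ethanol exposure roughly halves six-hour interferon beta release from these monocyte cultures after stimulation through either TLR8, CL075's main target here, or TLR4. Reduced responsiveness is the likeliest reading. The unstimulated wells show that ethanol alone produces no detectable release. Seeing the effect with both ligands tells us it extends beyond one receptor, although it does not identify the affected step.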